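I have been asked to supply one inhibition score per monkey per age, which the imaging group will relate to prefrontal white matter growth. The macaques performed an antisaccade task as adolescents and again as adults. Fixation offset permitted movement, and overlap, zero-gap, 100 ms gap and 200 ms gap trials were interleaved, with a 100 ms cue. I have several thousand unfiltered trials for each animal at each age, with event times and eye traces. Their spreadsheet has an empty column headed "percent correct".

Each of these trials records how far processing had got when the eye moved. The earliest saccades are guesses. Those launched about 100 ms after the cue tend to be pulled toward it, and later ones follow the rule apart from occasional lapses. A monkey that merely waits longer as an adult will therefore score better. If I fill in that column, the imagers could end up relating white matter to waiting.

What I need is accuracy as a function of raw processing time, rPT = saccade onset − cue onset. Fortunately, the go signal preceded the cue on gap trials, so short rPTs should exist. Above all, I must keep the fast responses that a latency filter would discard. I'll check coverage from 0 to 300 ms, especially 70–170 ms. Wherever short trials are scarce, I can offer only a plateau.

I'll call first saccades within 45° of the goal correct and those within 45° of the cue errors, listing the others separately. Pooling timing conditions, I'll compute correct / (correct + errors) in sliding 30 ms bins for each monkey and age. Then I'll fit the maximum of two sigmoids, one falling from 0.5 and one rising.

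The spreadsheet gets recovery time, where the rising curve reaches 75%. I'll send two supporting columns as well. Capture is the mean of max(0, 0.5 − accuracy) over one fixed early window. Lapse rate is one minus accuracy, taken only after that particular curve has flattened.

Before sending anything, I'll bootstrap trials for intervals, confirm that curves start near chance, try other angular windows, and see whether the animals agree. I also need the training logs, since practice could pass for maturation if performance was still climbing. Results from different labs are mixed, so anyone using my scores should inspect the curves for a well-sampled dip and recovery.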